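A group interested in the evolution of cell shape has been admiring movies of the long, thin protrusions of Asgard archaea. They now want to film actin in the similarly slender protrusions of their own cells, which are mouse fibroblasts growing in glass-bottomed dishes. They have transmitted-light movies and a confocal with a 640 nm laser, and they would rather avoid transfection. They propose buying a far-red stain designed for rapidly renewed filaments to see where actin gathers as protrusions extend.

Go ahead with a probe designed for fast actin turnover, such as FastAct_X, and follow the supplier's mammalian protocol.

The choice follows from how the image forms. Below saturation, signal is roughly proportional to filament abundance times free intracellular probe concentration, divided by the dissociation constant. Short-lived filaments must also bind probe before they disassemble. Uptake and binding depend on the cell and its actin, so a probe's advertised advantages are most dependable in the kind of cell for which it was developed.

That reasoning breaks down when the target is divergent Asgard actin. In living Lokiarchaeum, FastAct_X and SiR-actin barely stain, whereas original FastAct works, possibly because their affinities differ. These cells, however, are mouse fibroblasts. Whatever their protrusions resemble, they contain ordinary mammalian actin, and the archaeal ranking has no bearing on them.

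Stain for the recommended time at the lowest useful concentration, excite at 640 nm, and follow fluorescence along extending protrusions. Make the routine check that stained cells move like untreated ones.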